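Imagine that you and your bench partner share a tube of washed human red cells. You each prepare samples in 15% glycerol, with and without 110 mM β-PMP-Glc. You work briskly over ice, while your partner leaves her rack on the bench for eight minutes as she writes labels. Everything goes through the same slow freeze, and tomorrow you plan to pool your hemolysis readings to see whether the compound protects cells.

Those readings reflect what happened before freezing as well as during it. Glycerol works under either routine, but the glucoside seems to need warmth and time. Expect her treated cells to finish 10–20 percentage points above control and yours about that far below. Pool them, and the effects may cancel. So give every tube a timed 5–10 minutes at room temperature. Don't assume that going halfway buys half the protection, because half the dose can also do harm. The evidence is slim, so confirm the window by varying time and temperature with matched controls.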